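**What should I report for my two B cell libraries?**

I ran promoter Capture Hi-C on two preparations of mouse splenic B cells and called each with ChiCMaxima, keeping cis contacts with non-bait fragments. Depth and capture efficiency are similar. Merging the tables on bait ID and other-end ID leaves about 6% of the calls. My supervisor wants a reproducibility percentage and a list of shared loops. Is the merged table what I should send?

**Best answer**

First measure how far each call lies from the nearest call for the same bait in the other preparation. Pick a matching tolerance from that distribution, trying 20 kb first, and keep calls supported within it in both preparations.

Your merge misses loops whose summits moved a few fragments through sparse sampling. An exact overlap of 6% is ordinary for ChiCMaxima and does not by itself indicate failed libraries. At 20 kb, you might reach a third or more. That guide rests on limited evidence and other labs' results vary, so overlay your own quantile-normalized, smoothed bait profiles to see whether the unmatched calls sit on common peaks.

Send the tolerant list with both percentages, and state the denominator, such as all calls in the first preparation. Mention that matching across 20 kb cannot tell you which individual enhancer is involved.

Don't switch callers just to improve the number. GOTHiC can give about 50% exact agreement while its calls overlap active chromatin less often.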